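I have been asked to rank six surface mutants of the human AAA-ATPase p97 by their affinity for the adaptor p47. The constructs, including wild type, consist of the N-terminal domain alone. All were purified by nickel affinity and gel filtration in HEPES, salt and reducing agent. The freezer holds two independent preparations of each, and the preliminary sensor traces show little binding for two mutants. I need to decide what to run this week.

I should use the existing stocks and run ordinary binding titrations against the wild-type domain.

Purification buffer would worry me if these proteins contained the ATPase modules. An AAA-ATPase mutant prepared without nucleotide can appear unable to bind its partner, or appear normal despite a defect, and a short incubation with ATP need not reverse that. For such constructs I would prepare wild type and each mutant both with and without ADP throughout.

However, p97 binds nucleotide in its D1 and D2 domains, and my constructs contain neither. They have no nucleotide pocket that could have been left empty, so a second purification with ADP would serve no purpose.

I will measure concentrations, run a dilution series of each domain over immobilised p47 in matched buffer, and subtract the reference surface. Then I will repeat with the second preparations. I will also check that the two weak binders are folded, as I would for any interface mutant. If they are folded and still bind poorly, I will report that those substitutions weaken the isolated domain's interaction with p47.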